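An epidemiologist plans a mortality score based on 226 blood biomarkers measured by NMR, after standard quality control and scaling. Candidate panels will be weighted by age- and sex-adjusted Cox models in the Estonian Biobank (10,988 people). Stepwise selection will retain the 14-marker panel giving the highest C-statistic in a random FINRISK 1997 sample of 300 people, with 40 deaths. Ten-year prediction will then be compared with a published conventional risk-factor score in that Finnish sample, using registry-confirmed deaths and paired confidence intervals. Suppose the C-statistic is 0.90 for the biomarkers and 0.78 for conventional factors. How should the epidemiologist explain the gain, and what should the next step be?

I first ask whether the two scores face the same test. The conventional score was fixed before this comparison. The biomarker weights come from Estonia, which sounds independent, but the panel was chosen by maximising the C-statistic in the very 300 Finns used to judge it. Only the biomarker score gets to exploit the accidents of who died in that sample.

Could that account for 0.12? With 40 deaths, I estimate the standard error of a C-statistic at roughly 0.03–0.04. Stepwise selection of 14 markers from 226 tries around three thousand panels, keeping each favourable fluctuation. Estonian weighting and strong correlations among NMR measures restrain this, but optimism of roughly 0.05–0.10 is plausible, and it could be more. That is much or possibly all of the gain. Paired confidence intervals will not cancel it, because they treat both scores as fixed in advance. Registry confirmation makes the deaths accurate without making them independent of the selection.

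I also wonder whether the comparator is handicapped. If it was developed for cardiovascular events or in another population, it may rank all-cause deaths less well than conventional factors refitted in Estonia. Simple miscalibration would not alter its C-statistic, so I expect this to matter less.

I would have the epidemiologist describe 0.90 as an apparent performance inflated by selection, with the true gain still unknown. The biomarkers may add real information, but I expect the advantage to shrink substantially in new people. The next step is to freeze the panel and weights, or preferably redo selection entirely within Estonia, and test once in FINRISK participants outside those 300 or in another untouched cohort, ideally with several hundred deaths. That test should compare discrimination and calibration against both the published score and an Estonian-fitted conventional model.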